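In carpet pythons infected with sunshinevirus for months, the brain has the most consistent lesions but fails to yield virus in routine culture. Oral-cloacal swabs with high viral loads yield it, and liver and kidney often do. Culturing the damaged organ can therefore make an infected snake look negative.

**What should I submit for diagnostic culture?**

At necropsy, choose liver and kidney, pooled or separate, over brain. They still miss some infected animals, so a negative culture does not exclude infection.

While the snake is alive, collect weekly oral-cloacal swabs into 3 mL of sterile phosphate-buffered saline, and choose those with high loads by quantitative PCR (qPCR). To limit contamination, pass the fluid through a 0.45 µm filter. This approach takes repeated sampling, but can succeed in snakes whose tissues later yield nothing. It has not been compared with using unselected swabs, unfiltered fluid or same-day tissues.

**Why does brain culture fail?**

One untested explanation is that the damage is partly immune-mediated, so lesions hold little virus. Alternatively, the culture method may miss virus that persists there. Either way, the same specimens come first. Do not call a culture-negative brain virus-free, and keep some for qPCR and viral staining.

**How far does this hold?**

The tissue pattern is established about 4–12 months into infection with one laboratory isolate, using tissue supernatant on viper heart cells. Recovery from swabs is established within roughly the first eight months. Recovery from liver and kidney is established only in inoculated pythons and can fail after infection by contact, so always swab naturally infected snakes.

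**What if my cases are different?**

The best specimen may differ in early infection, field cases, other hosts or other cell lines. There, culture hindbrain, pooled liver and kidney, and a same-day swab from a few repeatedly PCR-positive snakes needing necropsy. Include positive and uninfected controls, confirm lesions histologically, and require both fused cells (syncytia) and qPCR confirmation for a positive culture. If damaged brain fails while other specimens succeed, prioritise those. If brain succeeds at least as often, keep using it. All-negative results are inconclusive. This shows which specimen works, but not why.

**When is brain still the right sample?**

Use brain for histology when a snake has neurological signs, and for locating virus within lesions. For culture, submit high-load swabs during life, and liver and kidney at necropsy.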